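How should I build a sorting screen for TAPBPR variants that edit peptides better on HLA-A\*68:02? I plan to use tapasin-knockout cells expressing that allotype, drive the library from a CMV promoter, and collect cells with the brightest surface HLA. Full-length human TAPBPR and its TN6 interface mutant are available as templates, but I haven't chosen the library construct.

**Best answer.** Consider what your inactive reference will do under such strong expression. Disabling something often leaves a remainder that grows as you push the system. Fully repressed T7 promoters in bacteria, for example, still produce output, and produce more when given more polymerase.

For TAPBPR, the remainder is probably a separate ability to chaperone nascent MHC-I. TN6 loses binding to folded molecules, yet the full-length mutant still rescues surface HLA-A\*02:01. I would suspect the same with your allotype, in which case poor editors would crowd your bright gate.

With HLA-A\*02:01, rescue becomes TN6-sensitive when the luminal domain is fused to the HLA-G transmembrane domain and can travel to the surface. Pilot that design, because it doesn't suit every allotype: even the wild-type chimera fails to rescue HLA-A\*01:01. Compare wild type and TN6, with each anchor, against empty vector. If chimeric wild type clearly rescues and chimeric TN6 sits near vector, build your library in the chimera and confirm hits by peptide exchange with purified ectodomains.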